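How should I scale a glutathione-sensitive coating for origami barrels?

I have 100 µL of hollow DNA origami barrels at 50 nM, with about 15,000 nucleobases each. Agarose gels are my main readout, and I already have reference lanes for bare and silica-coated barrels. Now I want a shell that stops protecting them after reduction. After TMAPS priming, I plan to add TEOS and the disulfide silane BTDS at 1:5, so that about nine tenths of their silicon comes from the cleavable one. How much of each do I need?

You need no TEOS in that tube, and a lot of BTDS. Your nine tenths describes the liquid, and the shell may be quite different. TEOS probably lays down a continuous, uncleavable network before much of the bulkier BTDS joins in. Your barrels could then stay protected after reduction even though TEOS was the minor ingredient. Removing it ends the competition, but you must make up for slower growth.

1. Multiply concentration by volume by nucleobases per barrel. Here, 50 nM × 100 µL × 15,000 gives 75 nmol of nucleobases.
2. Prime with a sixfold excess of TMAPS, which is 450 nmol.
3. Add undiluted BTDS at 125-fold excess, about 9.4 µmol, and rotate for four days. An afternoon will not give protection.
4. Keep some barrels bare, and coat a separate primed control with a 15-fold excess of TEOS for six hours.
5. Incubate portions of all three with and without fresh 10 mM glutathione for three hours, then wash them.
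6. Move everything into magnesium-free Tris-acetate-EDTA for at least three hours. This step matters because reduction can end protection while leaving silica behind.
7. Run your gel, and use electron microscopy to settle any ambiguous lanes.

Only the bare barrels and the reduced BTDS barrels should fall apart. If the unreduced BTDS barrels also fail, raise the dose and extend the reaction until they hold. Resist adding a little TEOS to strengthen them, since that brings the competition back.

The evidence against blends is narrow and comes from crystals, the kinetic explanation is an inference, and other labs report mixed outcomes. Less TEOS or longer reduction might behave differently. If you still want a blend, put it through steps 5 to 7 before relying on it.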